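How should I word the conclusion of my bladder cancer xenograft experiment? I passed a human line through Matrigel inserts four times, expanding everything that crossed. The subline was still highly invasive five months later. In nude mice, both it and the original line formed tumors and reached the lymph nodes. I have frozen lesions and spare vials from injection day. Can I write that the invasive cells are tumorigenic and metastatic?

For now, write that the subline formed tumors and that the cells responsible are unknown. Lasting invasiveness does not establish purity, and leftover parental-like cells could have built almost all those lesions. Compare your subline with its parent to find an inherited difference, such as a separate DNA-content peak. Use it to calculate the selected population's fraction in an injection-day vial and in every tumor and involved node, counting only human tumor nuclei. If that fraction collapses in the lesions, confirm ancestry with a copy-number marker before crediting the parental-like cells.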